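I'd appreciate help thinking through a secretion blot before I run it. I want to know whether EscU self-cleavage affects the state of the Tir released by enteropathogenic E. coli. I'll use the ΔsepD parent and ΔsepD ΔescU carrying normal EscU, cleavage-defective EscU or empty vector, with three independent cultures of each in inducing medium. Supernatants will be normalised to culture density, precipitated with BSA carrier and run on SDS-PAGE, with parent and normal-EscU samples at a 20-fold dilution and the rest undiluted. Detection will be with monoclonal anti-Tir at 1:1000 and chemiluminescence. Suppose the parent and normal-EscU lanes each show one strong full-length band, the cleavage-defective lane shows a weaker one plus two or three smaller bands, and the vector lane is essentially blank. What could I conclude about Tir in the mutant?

The unequal loading needs attention first, because a 20-fold dilution could hide fragments in the controls. However, those lanes still show more full-length Tir than the mutant lane. If fragments made up the same proportion in every strain, they would be at least as visible in the controls. Dilution therefore cannot explain the altered proportion, although it could conceal an equal or greater absolute amount of fragments.

That distinction matters for mechanism. A limited amount of proteolysis, in the cells or the medium, could consume much of a small Tir pool while barely affecting a large one. The blot cannot separate this from a specific role of EscU cleavage in protecting Tir.

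The undiluted lanes also carry more BSA and any material released by lysis. The equally loaded vector lane is blank, however, which makes cross-reaction or background leakage unlikely, provided that strain makes Tir and the mutant does not lyse more.

The supported conclusion is that the cleavage-defective strain releases much less full-length Tir, roughly over 20-fold less if recovery is comparable, and that a larger share of its detectable Tir is in smaller forms, most likely degradation products. Only fragments retaining the monoclonal's epitope are seen. This does not establish where the breakdown happens or that Tir is misfolded. Undiluted control lanes would compare absolute fragment amounts, whole-cell lysates would show whether fragments exist before export, and incubating a little parental Tir in mutant supernatant would test for breakdown after release.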